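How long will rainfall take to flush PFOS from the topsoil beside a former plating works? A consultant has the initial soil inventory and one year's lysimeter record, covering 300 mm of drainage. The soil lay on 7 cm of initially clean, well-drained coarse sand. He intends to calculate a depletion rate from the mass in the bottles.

Collected mass equals released mass minus storage in the sand, whose air-water interfaces capture PFOS. At concentration C, storage per area reaches LC(θ + KA), for thickness L, water content θ, interfacial partition coefficient K and interfacial area per volume A. Drainage D supplies DC, so breakthrough takes D = L(θ + KA).

That is roughly 65 mm per centimetre, uncertain severalfold, or 455 mm here. The bottles alone could greatly exaggerate flushing time.

Extract the sand with its pore water and add that mass. Next time, omit the bed or keep D below a tenth of drainage, and check against a tracer under unsaturated flow.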